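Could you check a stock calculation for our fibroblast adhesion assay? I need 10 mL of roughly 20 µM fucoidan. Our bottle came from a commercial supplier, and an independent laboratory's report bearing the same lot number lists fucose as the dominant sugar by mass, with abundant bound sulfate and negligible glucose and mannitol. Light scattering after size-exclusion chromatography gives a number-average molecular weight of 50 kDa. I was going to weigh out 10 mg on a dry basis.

Your calculation is right. A molecular weight can mislead when the label is the only evidence that a powder is fucoidan, since products lacking the polymer can still give plausible sizes. Your lot already has independent confirmation of fucose and sulfate, so it needs no repeat testing.

Multiply concentration, volume and molar mass: 0.000020 mol/L × 0.010 L × 50,000 g/mol gives 0.010 g. Dissolve your 10 mg, bring the volume to 10 mL and run the assay. Report 1 mg/mL alongside the approximate molarity, and cite the lot report.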